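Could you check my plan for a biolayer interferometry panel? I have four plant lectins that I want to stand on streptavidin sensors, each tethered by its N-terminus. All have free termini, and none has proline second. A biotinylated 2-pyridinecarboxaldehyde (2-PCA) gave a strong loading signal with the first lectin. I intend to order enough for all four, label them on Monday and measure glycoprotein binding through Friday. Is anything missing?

A loading signal shows that protein carries biotin, wherever that biotin sits. Its position and lifetime depend on the protein–reagent pair, so your first lectin cannot vouch for the others. Even 2-PCAs can leave lasting adducts away from both the terminus and lysines, although the evidence is too narrow to say how often.

Before ordering, try each lectin with two different 2-PCAs and a triazolecarbaldehyde. Use 50 µM protein and 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. Take intact mass spectra before and after 24 hours of dialysis at 4 °C.

If multiple additions survive, the molecules with one biotin are suspect too, and may stand the wrong way up. Locate their biotin by digestion and tandem mass spectrometry, or drop that reagent.

Then follow the conjugates for five days at storage and assay temperatures, dialyzing so that released biotin cannot reattach. For each lectin, buy whichever reagent leaves the most single, N-terminal biotin on Friday. Share one only if all four pass.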